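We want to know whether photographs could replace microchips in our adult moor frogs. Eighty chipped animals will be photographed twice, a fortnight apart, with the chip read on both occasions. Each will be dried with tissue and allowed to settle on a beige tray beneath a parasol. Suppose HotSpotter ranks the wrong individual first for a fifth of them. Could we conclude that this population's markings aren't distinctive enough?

Mistakes in the reference identities would normally be the first worry, but reading the chips both times deals with that. The difficulty is that you would be judging a pattern from pictures that also contain the shape of whatever carries it.

An irregular surface shades itself, even out of the sun. Those dark patches cover real detail and give a computer extra features to pair up between unrelated objects. If the object also bends, different portions of its pattern appear in each picture. Perfectly distinctive markings can then match badly.

Your frogs have bulging muscles and uneven skin, and once settled they will fold away much of their leg pattern. A failure rate of a fifth would show that this way of photographing them performs poorly. It wouldn't show that the animals look too similar, and you might go on implanting chips needlessly. Look at the failed queries to see whether the matched features fall on shadows.

Before blaming the markings, test frogs held underwater. In agile frogs, immersion largely eliminates gloss and relief shadows, and restraint presents the legs alike each time. I suspect moor frogs will benefit too, and your chips let you find out. At both sessions, rinse each frog and have a helper hold it briefly by the ankles under shallow, clean water in a plain container. The legs should trail gently backwards, untwisted and slightly flexed, with no fingers over the markings. Keep the parasol, leave the flash off, and shoot square to the back through still water. Judge distinctiveness from how those pictures rank.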